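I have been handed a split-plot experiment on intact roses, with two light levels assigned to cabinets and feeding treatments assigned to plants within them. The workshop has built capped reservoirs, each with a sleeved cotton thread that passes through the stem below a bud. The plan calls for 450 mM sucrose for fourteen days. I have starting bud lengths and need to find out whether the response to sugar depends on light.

The number that bothers me is 450 mM. From 300 mM upward, sugar can crystallize along cotton even when it is protected from drying, so I cannot count on those sleeves. Each plant would get an unknown fraction of its dose, and if the cabinets dry the threads differently, I might mistake that for an effect of light. Diluting would change our question, so I will change the route.

I will take the leaf at each target node, remove all but the two leaflets nearest the stem, and immediately put the freshly cut tip of its central stalk, the rachis, into a supported 1.5 mL tube of sucrose at 154 g/L. I must keep that tip submerged. On day seven I will trim 0.5 cm to renew the absorbing surface and reimmerse it at once, or earlier if the tube loses no more weight than an evaporation blank.

Each cabinet also needs rachis-fed mannitol controls at matching osmolarity. Uptake in the second week is not well established, so I will keep weighing to the end.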